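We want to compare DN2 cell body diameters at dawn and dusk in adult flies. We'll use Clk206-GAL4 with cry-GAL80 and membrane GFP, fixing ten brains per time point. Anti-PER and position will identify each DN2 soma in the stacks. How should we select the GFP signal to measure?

This resembles designs where a block is trusted to be total, as when mutated GDF15 protein is presumed uncleavable although some cells still release a mature-sized product. Leftover activity misleads when its output can be confused with the target's. In your genotype, GAL80 leaves s-LNvs and DN1as labelled despite their expressing cry, so anyone tracing fibres must exclude those arbors and confirm with cleaner drivers.

You, however, are measuring individually identified somata. The escaping cells have their bodies elsewhere, so you need only keep the nearby s-LNv terminals, which anti-PDF will mark, out of each outline. Use the stock as it is. Outline each DN2 at its widest optical section, blind to time point, average within each brain, and compare the two groups.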